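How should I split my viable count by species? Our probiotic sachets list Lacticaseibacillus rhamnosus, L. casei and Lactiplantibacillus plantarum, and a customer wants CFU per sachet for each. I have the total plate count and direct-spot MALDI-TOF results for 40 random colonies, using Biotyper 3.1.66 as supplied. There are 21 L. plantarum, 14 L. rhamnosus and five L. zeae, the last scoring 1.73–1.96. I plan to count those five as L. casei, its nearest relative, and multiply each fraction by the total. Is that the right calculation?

Best answer: The arithmetic is fine, but those five colonies most likely belong in your L. rhamnosus count. With this preparation and library, a sizable minority of L. rhamnosus colonies can be called L. zeae at 1.7–2.0. Its thirteen reference spectra, against one for L. casei, do not prevent that. You could be reporting a count for a species you never isolated, so settle the identities first.

1. Open each ranked list. L. casei nearly tied with L. zeae at about 2.2 would hint at real L. casei, but your scores are well below that.
2. Spot the five again with 70% formic acid to try for better spectra.
3. Most importantly, test them with L. rhamnosus primers known not to amplify L. zeae or L. casei. Include an L. rhamnosus positive control and L. zeae, L. casei and L. paracasei negatives.
4. For negatives with amplifiable DNA, move to L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.
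5. Verify positives independently. Sequencing 16S can support L. rhamnosus, although it barely separates L. casei from L. zeae.
6. Check against the label. Its L. rhamnosus claim supports the assignment, while a listed L. casei is often really L. paracasei.

Then multiply total CFU by each confirmed fraction. If all five confirm, L. rhamnosus accounts for 19/40.

That would not prove L. casei absent. A 95% chance of finding a species that forms a fraction p of colonies takes ln(0.05)/ln(1−p) random picks, or 59 when p is 0.05. Run species PCR on pooled plate growth and on the powder. A signal from the powder alone suggests scarce or nonculturable cells.

The evidence for this miscall comes from a single laboratory and may not apply to other libraries or full extractions, so reassign colonies only after confirmation.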